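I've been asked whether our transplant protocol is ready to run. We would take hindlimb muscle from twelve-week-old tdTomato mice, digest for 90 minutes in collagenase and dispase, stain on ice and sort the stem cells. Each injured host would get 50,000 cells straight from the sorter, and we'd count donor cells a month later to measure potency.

These cells sound fresh, but they live through an hour and a half of tissue breakdown. Cells mount defences against what we do to them, and we then take the altered state for normal. Cotton researchers meet this when the bacteria that deliver a reporter gene also switch on the plant's wound genes.

Our provocation is the digest, and I'd end up underrating the donors' potency. The ice arrives too late.

Digestion activates p38 and JNK, so even uncultured cells survive and engraft less well. I'll revise the protocol to include 10 µM SB202190 and 2.5 µM SP600125 all the way to the collection tube, dropping to one-tenth for harvest and washes. I'll also cut digestion to 40 minutes, moving freed cells to ice at 20 and giving the fragments fresh enzyme.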